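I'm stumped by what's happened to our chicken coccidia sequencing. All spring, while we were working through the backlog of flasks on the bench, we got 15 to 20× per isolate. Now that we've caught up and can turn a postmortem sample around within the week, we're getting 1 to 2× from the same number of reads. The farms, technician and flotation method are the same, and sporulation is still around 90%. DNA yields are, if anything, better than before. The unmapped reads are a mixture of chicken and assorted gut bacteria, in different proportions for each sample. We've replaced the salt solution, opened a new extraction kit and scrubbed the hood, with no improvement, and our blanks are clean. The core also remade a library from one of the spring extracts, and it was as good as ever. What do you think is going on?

My best bet is that the backlog was cleaning your samples. Weeks in the flask, presumably in dichromate, probably let chicken and bacterial DNA degrade while the oocysts protected their own. Fresh preps retain that DNA even once sporulated, hence the higher yields and lower coverage.

1. Restore the wait: about five weeks in 2% dichromate at room temperature with agitation, or two to three if pressed. Don't freeze early, which should halt the decay.
2. Wash out the dichromate, then treat the oocysts with fresh bleach (about 4 to 5% hypochlorite) for 10 to 20 minutes on ice.
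3. Wash, refloat and rinse three times before bead beating.
4. If contamination persists, treat the intact oocysts with DNase, inactivating it before breakage.

The best wait is uncertain, so extract aliquots weekly and sequence when parasite copies per nanogram level off by qPCR. Expect less DNA but much more of it parasite. Bleach may not replace the wait, so compare bleached fresh and aged aliquots before shortening it.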